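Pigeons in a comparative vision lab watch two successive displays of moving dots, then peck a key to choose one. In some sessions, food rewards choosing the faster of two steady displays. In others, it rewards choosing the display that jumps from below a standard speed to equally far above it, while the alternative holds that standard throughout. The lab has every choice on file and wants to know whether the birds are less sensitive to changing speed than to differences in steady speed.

The jump straddles the standard, V, running from V − d to V + d. Final speeds therefore differ by d, which alone reveals the answer.

Give each speed estimate independent Gaussian noise σ. A steady difference Δ yields sensitivity d′ = Δ/(√2σ). Comparing final speeds yields d/(√2σ), so at threshold d = Δ. Comparing within-display changes takes four estimates and yields 2d/(2σ), so d = 0.71Δ.

Scoring the whole jump, 2d, thus makes an equally sensitive bird look 1.4 to 2 times worse. Dividing by starting speed exaggerates this. Compare (final speed − V)/V with Δ/V at matched accuracy.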